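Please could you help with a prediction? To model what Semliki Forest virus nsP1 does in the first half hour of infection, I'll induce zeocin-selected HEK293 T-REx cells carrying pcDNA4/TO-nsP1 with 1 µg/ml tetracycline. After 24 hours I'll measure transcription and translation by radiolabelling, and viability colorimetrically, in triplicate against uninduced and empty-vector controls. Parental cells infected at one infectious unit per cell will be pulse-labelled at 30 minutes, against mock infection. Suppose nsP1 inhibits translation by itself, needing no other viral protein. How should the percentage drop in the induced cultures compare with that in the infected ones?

I first need to ask whether these cultures contain comparable amounts of nsP1. Tetracycline induction drives a strong CMV promoter, and over 24 hours I would expect roughly hundreds of thousands of molecules per cell or more. Thirty minutes into infection, the virus has only recently entered and uncoated. One or a few incoming genomes have had minutes to be translated, yielding perhaps tens to hundreds of copies, with essentially no RNA amplification yet. The gap is probably a thousandfold or more. For the effects to match, nsP1 would have to act maximally, within minutes, at that tiny dose. Being sufficient on its own implies no such potency.

Bulk radiolabelling also reflects the effect per cell only when the cells respond fairly uniformly. A selected, induced line may approximate that, but one infectious unit per cell infects only about 63% of cells, and fewer will have completed entry by 30 minutes. Even complete shutoff in every infected cell would therefore give at most about a 63% drop. This widens the difference, although dose and timing matter more.

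I expect a much larger percentage drop in the induced cultures, with little or no detectable nsP1-dependent drop at 30 minutes of infection. The induced result would show what prolonged, abundant nsP1 can do, and should be normalised to viable cell number. To model infection, I would use short, titrated inductions alongside a synchronised, high-multiplicity time course over several hours, comparing translation where immunoblots show similar nsP1 levels.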